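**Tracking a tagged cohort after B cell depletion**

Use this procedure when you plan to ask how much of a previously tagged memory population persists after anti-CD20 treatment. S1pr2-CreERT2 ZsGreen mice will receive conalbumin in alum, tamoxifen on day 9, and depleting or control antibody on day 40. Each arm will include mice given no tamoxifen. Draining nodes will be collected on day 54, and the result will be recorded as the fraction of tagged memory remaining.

A careless summary could mislabel the survivors as germinal center progeny. This driver is also active in activated B cells, and some of the memory it marks has undergone little recent division and might have formed elsewhere. Reports vary between laboratories, so projects about origin must verify their labeled populations. Here the tag only identifies a cohort, and the standard procedure applies without further validation.

1. Process the same nodes from every animal with counting beads, because depletion changes total B cell numbers and makes percentages misleading.
2. Gate live CD38⁺ GL7⁻ ZsGreen⁺ B cells identically in both arms. Include every isotype, since all tagged memory belongs to the cohort.
3. Subtract the mean count of each arm's no-tamoxifen mice, so that spontaneous labeling is not scored as persistence.
4. Divide the corrected mean of the depleted arm by that of the control arm. This allows for the decline that would have occurred without treatment.
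5. Record the ratio as the fraction of tagged memory remaining relative to controls.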